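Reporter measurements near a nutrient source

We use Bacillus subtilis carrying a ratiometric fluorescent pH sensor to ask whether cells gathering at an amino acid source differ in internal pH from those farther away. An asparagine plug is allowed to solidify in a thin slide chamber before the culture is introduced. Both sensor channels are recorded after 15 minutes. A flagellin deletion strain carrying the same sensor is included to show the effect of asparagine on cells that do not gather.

The deletion strain is added after the gel sets and cannot swim up to it. It may therefore leave an empty band exactly where the comparison is needed, probably because loading fails to displace a stagnant layer that only swimmers cross quickly. A sensor ratio from that band measures background.

1. Plot cell density before calculating any ratio. Use bands of 10 µm or less, starting at the actual gel edge, so that a gap before the plateau remains visible.
2. Discard bands with too few cells. Software will return a ratio even where there are no bacteria.
3. Use a swimming strain lacking the asparagine receptor as the nearby control. It reaches the source and experiences the nutrient without accumulating appreciably. Include the parent with a buffer plug to reveal effects of the gel itself.
4. Compare background-subtracted ratios at matched distances and times, since exposure depends on both.
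5. Load the deletion strain around a buffer plug and look for an immediate gap. The evidence comes from E. coli in one chamber design, so the width must be measured locally.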